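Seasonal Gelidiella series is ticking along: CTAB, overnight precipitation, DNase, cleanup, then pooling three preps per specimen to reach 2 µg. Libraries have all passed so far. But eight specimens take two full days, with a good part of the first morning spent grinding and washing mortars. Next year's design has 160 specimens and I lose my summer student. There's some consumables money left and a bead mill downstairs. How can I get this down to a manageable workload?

I would try replacing CTAB with guanidine lysis and a silica column, using a standard plant RNA kit, and move grinding to the bead mill. Gelidiella is an agar-producing red, and these often give several times more RNA on columns. They have few of the phenolics that make CTAB worthwhile for browns, so fast RNase inactivation matters more, while long handling and precipitation lose RNA. One prep could replace three, with no overnight step.

Species and seasons vary, so first split six specimens between the old and new methods, including some from your most difficult season. Compare fluorometric yield, purity and integrity, and sequence a few pairs if you will be combining years.

Also ask whoever makes the libraries whether 300 to 500 ng will do, since standard stranded mRNA kits generally work well with 100 ng to 1 µg. You already average about 670 ng per prep, so that alone could cut 480 extractions to 160.

Gelidiella is tough, so mill it frozen. Put 50 to 100 mg of finely snipped tissue in a cryogenic-rated, reinforced 2 mL tube with two 5 mm steel beads. Chill the tubes and holders in liquid nitrogen, making sure none is trapped inside, and start with two to four 30-second bursts at 30 Hz, refreezing between them. If fragments survive, use less tissue or switch to steel jars. Add lysis buffer before the powder thaws, vortex for one minute, spin at 15,000 g for five minutes at room temperature, and take only the clear supernatant forward.

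Moving DNase onto the column saves another step, provided a no-RT qPCR shows that the DNA is gone. At 24 specimens per batch, you have seven batches of about a day each. Randomise seasons and sites across batches so that extraction day cannot masquerade as biology.

If columns do no better, keep CTAB and start a new batch while finishing the previous one, allowing three to four weeks. If 2 µg really is required and one prep falls short, mill several tubes per specimen and combine the extracts before a single DNase treatment and cleanup. If milling disappoints, buy enough mortars to wash and bake them in bulk. Otherwise, spend the money on tubes, beads and columns, and freeze next year's tissue already snipped and weighed in its milling tubes, with a spare for each specimen.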